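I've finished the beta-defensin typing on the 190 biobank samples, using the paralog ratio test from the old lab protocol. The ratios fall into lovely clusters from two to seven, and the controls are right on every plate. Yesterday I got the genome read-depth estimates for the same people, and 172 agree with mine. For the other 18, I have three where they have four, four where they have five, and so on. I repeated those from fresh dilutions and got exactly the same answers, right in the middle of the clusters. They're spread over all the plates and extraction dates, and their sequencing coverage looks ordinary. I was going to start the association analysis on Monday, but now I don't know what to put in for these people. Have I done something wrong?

I doubt you've done anything wrong. A reproducible shortfall of exactly one suggests that these people carry a repeat copy that your assay can't see, most likely because of a variant under a primer. Poor technique would give scatter or plate effects.

1. Look at their sequencing reads across both primer sites, alongside some concordant samples. Expect a variant in about a quarter of the reads in a four-copy person. Include poorly mapped reads, since repeats are often filtered out.
2. If the sites are clean, look for a small deletion or gene conversion affecting the amplicon, or an indel that moves one copy's product outside your scoring window.
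3. Type the 18 and a dozen concordant samples with redesigned primers or droplet PCR elsewhere in the repeat. If this supports your original calls, check whether the read-depth window includes sequence outside the repeat.

For Monday, use the read-depth calls for all 190, so that everyone is measured the same way, and treat the results as provisional until those checks are done. Repeat the analysis with your own calls and without the 18 to see whether it matters. Check their ancestry too, because a variant concentrated in one population could bias an association. If you find one, add it to the protocol for the next person.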